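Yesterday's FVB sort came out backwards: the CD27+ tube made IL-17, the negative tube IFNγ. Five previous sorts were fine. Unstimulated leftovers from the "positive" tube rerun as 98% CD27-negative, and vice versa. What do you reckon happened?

The two fractions almost certainly got swapped. CD27+ γδ cells normally make IFNγ and CD27-negative cells IL-17, so yours behaved exactly as their rerun predicts. Shedding wouldn't turn the negative tube positive.

- Most likely, the tubes were mislabelled or put in opposite holders. Compare your recovered counts with the sort report, as CD27+ should be much the larger fraction from spleen or lymph nodes.
- Otherwise, the gates were assigned to opposite streams. Compare yesterday's layout with a good sort, and correct the template if it differs.

The data are usable if you relabel by the rerun and document why, though I'd repeat the sort if it's for a key figure. Next time, check each tube against its stream and rerun a few cells before plating.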